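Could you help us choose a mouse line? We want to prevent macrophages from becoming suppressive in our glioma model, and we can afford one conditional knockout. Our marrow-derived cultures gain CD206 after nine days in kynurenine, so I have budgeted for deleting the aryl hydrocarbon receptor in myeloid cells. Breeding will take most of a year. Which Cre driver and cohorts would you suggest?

Hold the order for one culture experiment, because your data do not yet identify the gene to delete. A nine-day response probably comes from quinolinate that the macrophages make out of kynurenine. You could spend a year removing a receptor and leave that activity intact.

First, give cultures vehicle, kynurenine or quinolinate at matched, tissue-relevant concentrations. Treat half of each group with UPF648, which inhibits the first conversion enzyme, kynurenine 3-monooxygenase. Measure CD206 at six and ten days, and confirm the drop in quinolinate by mass spectrometry.

Let that result choose the line. If inhibition disables kynurenine but quinolinate gets around it, myeloid deletion of Kmo or Kynu is the better candidate. Confirm with a knockout in culture, including a T-cell suppression readout, before settling the driver and cohorts.

Quinolinate is thought to signal through NMDA receptors, removing Foxo1's restraint on PPARγ, but genetic support for the receptor is thin. Try knockdown before buying a receptor line.

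If kynurenine works despite effective inhibition, test your original target in culture, remembering that another metabolic branch could also be responsible.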